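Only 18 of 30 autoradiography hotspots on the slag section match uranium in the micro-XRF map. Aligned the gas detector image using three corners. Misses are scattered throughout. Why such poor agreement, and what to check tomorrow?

Most likely the two methods are seeing different things. Scattered misses among 18 good matches argue against a simple alignment error. I'd consider these causes, in order:

- The uranium may be below the map's detection limit, since a short dwell easily misses small grains. Take point spectra for a few minutes each and fit them, because rubidium and strontium crowd the main uranium L line.
- The emitters may be thorium, radium or lead-210 and their daughters, as smelting separates these from uranium. Refit for thorium. The others are usually invisible to XRF, though barium-rich or lead-rich phases are clues.
- Dust, metal droplets and pores may cause small discharges, with pores mattering mainly in sections thicker than about 100 µm. If so, clean, fill, repolish below that thickness and carbon coat. Finish the XRF first, since polishing removes grains.
- If you counted betas in a thick section, some sources may be too deep for XRF. Rerun in alpha mode.

Tomorrow, first refit the alignment using the 18 matches, since three points fit an affine transform exactly and conceal any error. Plot each spot's counts against time from the existing run. Real grains are steady, pores tend to rise for hours and then plateau, and dust discharges usually fade. Then inspect the remaining misses in reflected light and collect long spectra on a small grid around each, including two matched spots as controls.

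For anything still unexplained, put the section on CR-39 for two to three weeks. Track clusters would confirm alpha emitters regardless of what XRF shows.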